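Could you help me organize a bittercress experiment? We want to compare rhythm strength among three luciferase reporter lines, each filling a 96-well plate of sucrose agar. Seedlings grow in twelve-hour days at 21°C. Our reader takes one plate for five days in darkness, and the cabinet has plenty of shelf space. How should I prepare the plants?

Your samples will take turns, so some could spend longer waiting. Living things can stay altered by their holding conditions after those conditions end. Mouse melanoma cells grown crowded, for instance, form tumours poorly despite high viability, probably because they have shifted towards slower growth.

Your holding place would be the wells. If you loaded everything together, the last line might wrongly appear to have the feeblest clock.

In Arabidopsis, extra light/dark cycles in wells increase damping and failed fits, and the first three each delay phase by about an hour. Nobody knows why, and in bittercress it is only a suspicion. Check it with age-matched seedlings given zero to three cycles in wells. Meanwhile, stagger sowing, entrain on growth plates, and load each plate just before the dusk when its recording starts. Count unfitted seedlings in your average, assigning them a relative amplitude error of 1.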